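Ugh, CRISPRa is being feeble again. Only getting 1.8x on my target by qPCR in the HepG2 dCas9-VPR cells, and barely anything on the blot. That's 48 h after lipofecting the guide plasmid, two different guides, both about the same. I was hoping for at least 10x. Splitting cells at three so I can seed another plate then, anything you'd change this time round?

I'd change delivery first. HepG2 cells lipofect poorly, and 10x activation in just 9% of cells would average out to your 1.8x.

At three, seed well-dissociated cells and reverse transfect if your DNA is ready, starting with 500 ng per 24-well, including 10% GFP plasmid. Include both guides pooled, a non-targeting control and a validated positive guide. Check GFP tomorrow and harvest at 72 h, or 96 h for protein. If few cells are green, sort them or select on the guide's marker, provided the line isn't already resistant. Lentiviral guides are the fallback.

If delivery is good but the positive control fails, check for dCas9-VPR silencing and thaw an earlier vial. Stain for Cas9 and count the positive cells, since GFP only shows delivery and a good Cas9 band can come from a minority of cells. If only your target fails, try guides 50 to 400 bp upstream of its active start site, though already abundant genes may never reach 10x.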